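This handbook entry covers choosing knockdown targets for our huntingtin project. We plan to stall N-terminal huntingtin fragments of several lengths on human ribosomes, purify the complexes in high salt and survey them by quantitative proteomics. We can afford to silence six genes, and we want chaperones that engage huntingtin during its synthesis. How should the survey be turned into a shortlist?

1. Test candidates against chain-free 60S before ranking them. Wash the subunits identically, and blot them beside short and long complexes and intact 80S, probing for the candidate and both subunits. Abundance alone misleads: human luciferase complexes retain about 0.2 Hsp70 per 60S after high salt, independent of length, and it crosslinks to ribosomal eL24 without detectable links to luciferase.

2. Identify the particle, since high salt can remove the 40S. Divide each iBAQ abundance by the large-subunit mean, confirm that huntingtin is close to one, and review small-subunit proteins separately.

3. Plot occupancy against fragment length. A level profile warns that the chain may be irrelevant to recruitment. Where the 40S is missing, eIF6 shows how a chain-independent 60S binder behaves.

4. Locate the contacts, for example by DSBU crosslinking mass spectrometry. Absent links mean little unless huntingtin links to something else, such as uL29.

5. Set aside candidates with level profiles and only ribosomal contacts as likely background. Spend the knockdowns on those with length-dependent occupancy and direct huntingtin links.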